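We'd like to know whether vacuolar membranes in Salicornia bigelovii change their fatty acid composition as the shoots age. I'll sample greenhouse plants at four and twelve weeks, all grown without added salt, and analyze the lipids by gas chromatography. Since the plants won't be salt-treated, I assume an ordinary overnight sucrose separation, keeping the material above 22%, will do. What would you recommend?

Even without added salt, these shoots yield tonoplast that bands overnight at roughly 26–31% sucrose, near 1.12 g/mL. Keeping only what floats above 22% could leave much of it out of your lipid profiles.

For both ages, pour continuous gradients from 20% to 45% sucrose, add the microsomes, and centrifuge for 14 hours at 4°C and 100,000 × g. Split each gradient into twelve 2 mL samples and find the V-ATPase maximum by immunoblotting. Merge the samples that make up that peak, and extract your lipids from the merged material.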